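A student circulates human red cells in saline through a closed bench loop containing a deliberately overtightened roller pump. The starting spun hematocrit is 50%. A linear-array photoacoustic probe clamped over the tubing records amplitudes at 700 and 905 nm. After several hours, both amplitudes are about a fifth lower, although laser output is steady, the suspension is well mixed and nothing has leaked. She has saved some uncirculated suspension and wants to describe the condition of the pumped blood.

**Question 1. How can the signal fall when no hemoglobin has left the loop?**

Conserving hemoglobin does not guarantee constant amplitude. When cells rupture in a dense suspension, the hemoglobin inferred from near-infrared signals declines by about the fraction ruptured, so it behaves like intact-cell hematocrit. Released hemoglobin still absorbs. Reduced scattering may weaken energy deposition near the surface, but the mechanism is unsettled. Reading the decline as missing hemoglobin would overlook the likely cell damage.

**Question 2. How should she turn her readings into estimates?**

First, she keeps the geometry unchanged and divides each peak-to-peak amplitude by incident fluence and gain. Next, she uses tabulated extinction coefficients to solve Pi = εHb(λi)·a + εHbO2(λi)·b at the two wavelengths. Apparent hemoglobin is T = a + b, and saturation is b/T. The starting readings supply T0.

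The lysed fraction is then 1 − T/T0, and intact hematocrit is 50% × T/T0. A ratio of 0.80 suggests 20% lysis and 40% intact hematocrit. Without the baseline, she could not distinguish this from blood that began with fewer cells. Saturation should shift only slightly because it depends on a ratio.

Finally, she fully lyses and clarifies part of the saved suspension, blends it with the remainder to give 0–30% lysis, and measures these standards in identical tubing. She fits estimated against known lysis and corrects her result, since raw estimates can run ten points high or more toward the upper end.

**Question 3. What must she verify before trusting the answer?**

Support for the approach is narrow, so her array needs its own checks. She should confirm total hemoglobin independently in the loop and standards, because pigment lost with debris mimics the effect. Spun hematocrit should agree within about 10% at mild lysis. Replicates will establish her detection limit, as a few percent lysis may be invisible. Saturation needs a separate measurement because photoacoustic values can read 10–20 points low.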